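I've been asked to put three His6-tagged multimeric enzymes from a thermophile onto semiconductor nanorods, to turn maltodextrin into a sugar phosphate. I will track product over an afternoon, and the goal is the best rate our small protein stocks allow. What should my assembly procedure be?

Normally I'd premix the proteins, but that can forfeit flux when enzymes cross-link particles. For E. coli glycolytic enzymes on nanoplatelets, pathway order does better than premixing, and reverse order does worse. Labs get mixed results, and my enzymes and rods are different, so I have to check.

I'll start with rods in buffer and gently add the enzymes in reaction sequence, 10 minutes apart. Reversed and premixed controls will get identical amounts and final incubation, with three independent preparations of everything. I'll keep sequential addition if it beats the premix by more than the preparations scatter.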